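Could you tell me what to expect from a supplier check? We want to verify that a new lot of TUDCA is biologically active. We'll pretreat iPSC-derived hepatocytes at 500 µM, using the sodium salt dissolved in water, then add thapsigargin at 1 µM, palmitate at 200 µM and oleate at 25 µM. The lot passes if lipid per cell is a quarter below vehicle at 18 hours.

Solubility is no concern for the sodium salt at that dose. I'd look harder at grading a protective agent against so severe a challenge. If the readout stays high largely for reasons the agent doesn't address, good and bad material earn much the same score.

Your fatty acids produce much of the lipid with no help from thapsigargin, and together they may also swamp the chaperone, though that part is speculation. So expect little or no drop, and the rejection of a lot that could be perfectly sound.

Even active TUDCA can have its rescue fully hidden by 200 µM palmitate, whereas it lowers lipid at 0–50 µM. Set up the assay with a trusted lot across 0, 50, 100 and 200 µM, keeping your oleate and including fatty-acid-only wells at each step. Pick the lowest step at which thapsigargin plainly adds lipid and the trusted lot reverses some of it. Compare the lots there, basing your pass mark on the fraction of added lipid removed.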